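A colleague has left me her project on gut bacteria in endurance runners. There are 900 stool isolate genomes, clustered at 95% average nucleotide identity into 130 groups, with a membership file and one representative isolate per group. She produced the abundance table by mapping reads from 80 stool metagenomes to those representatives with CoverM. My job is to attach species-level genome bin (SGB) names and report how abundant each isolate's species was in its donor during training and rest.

A rushed join can show a common organism as absent, or hand it another species' abundance, so I should think about whether that can happen here. It arises when isolates are named by whole-genome similarity while abundances come from a marker-based tool such as MetaPhlAn. The two can disagree for an entire bin, even using the same database release. The remedy there is to profile simulated reads from members of every bin and from unmatched genomes, then adopt the profiler's consistent calls.

But this table came from mapping to our own representatives. Each row is a genome in our collection, and the membership file says which isolates it stands for. No marker database decided where the reads were reported. Running simulated reads through MetaPhlAn would test a tool that played no part in these numbers, so I will do the ordinary join.

1. I will confirm that the table's genome identifiers match the 130 representatives, and that each of the 900 isolates belongs to exactly one group.
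2. I will run FastANI on the representatives against SGB centroids, noting the database release. I will accept the best hit above 94% identity and 30% aligned fraction, calculated as matched fragments divided by total query fragments.
3. Groups without an acceptable hit will keep their internal identifiers. They stay in the analysis, because their abundances do not depend on having a name.
4. I will link each isolate to its representative, then retrieve that row's values for the donor's training and rest samples. The genome identifier is the key, and the SGB name is an annotation.
5. I will check that the merge lost no isolates, then compare periods within donors, counting each group once per donor.

My report will state that the values describe species-level groups, so isolates from one group and donor share an abundance.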